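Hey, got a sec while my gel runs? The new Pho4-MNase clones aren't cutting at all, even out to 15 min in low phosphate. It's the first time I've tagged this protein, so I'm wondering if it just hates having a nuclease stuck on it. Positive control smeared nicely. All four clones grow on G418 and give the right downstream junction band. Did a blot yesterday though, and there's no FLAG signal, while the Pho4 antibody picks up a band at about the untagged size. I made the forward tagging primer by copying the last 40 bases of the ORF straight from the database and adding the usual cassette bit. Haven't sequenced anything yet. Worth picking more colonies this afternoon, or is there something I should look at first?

Check your forward primer before picking anything, because I bet it includes the stop codon. Database ORF sequences normally end with it, so copying the last 40 bases would put a stop between Pho4 and the tag. The cassette would still integrate and give G418 resistance and the right downstream junction, but you'd make plain Pho4, just as your blot shows. More colonies would all have the same problem.

Pull up the primer order and look at the three bases just before the cassette bit. If they're the stop, reorder with the 40 bases immediately before it, check the frame through the linker into FLAG and MNase, and retransform the parent strain. You can keep your reverse primer.

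If there's no stop, the next suspect is a frameshift, either from a cassette bit meant for a different plasmid or from an oligo synthesis error. A design error would hit all four clones, whereas synthesis errors usually differ between them, and only then is picking more worthwhile. Amplify from about 200 bases inside PHO4 into MNase and send that for sequencing today. If you get no product, use primers flanking the insertion site to check the cassette is where you think and that no untagged copy remains, particularly if the strain is diploid.

For the new clones, sequence that upstream junction in two or three and look for a FLAG band roughly 20 kDa above normal Pho4, with the untagged band gone. Check that they still induce PHO5 in low phosphate, then try 30 seconds, 2, 5 and 15 minutes of calcium with a high phosphate control. Pho4 has fairly few targets, so don't write off a clone for a faint smear before checking cleavage at PHO5 or PHO84.

Nothing so far suggests Pho4 minds the nuclease, as you probably haven't made the fusion yet. I'd only try a longer linker or an N-terminal tag if a verified fusion fails.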